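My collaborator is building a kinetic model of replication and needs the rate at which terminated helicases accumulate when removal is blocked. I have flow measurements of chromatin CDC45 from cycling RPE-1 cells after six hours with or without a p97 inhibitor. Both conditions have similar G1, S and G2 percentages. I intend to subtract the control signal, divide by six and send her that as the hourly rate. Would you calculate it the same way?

That division assumes forks kept terminating at their usual pace. Your percentages cannot establish this, because p97 inhibition appears to bring the whole cycle nearly to rest, leaving each phase as populated as before. Some of your excess could then belong to forks that never finished.

Before sending a number, find out how much replication happened.

1. Mark replicating cells with 10 µM EdU for 20–30 minutes, and keep a baseline sample.
2. Rinse, then start inhibitor and vehicle treatments.
3. Take samples halfway, at six hours, and once vehicle cells should have left S phase according to a pilot.
4. Stain EdU and DNA. Express the undivided labelled population's position as (mean DNA − G1 peak)/(G2 peak − G1 peak).
5. Compare gains over baseline, and the shares reaching 4N or reappearing in G1. Make sure the vehicle population moved.

If the drug-treated population falls behind, your quotient is not a termination-dependent accumulation rate. Consider LRR1 depletion for studying retention instead, after verifying that progression and endpoint EdU incorporation remain normal in your cells.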